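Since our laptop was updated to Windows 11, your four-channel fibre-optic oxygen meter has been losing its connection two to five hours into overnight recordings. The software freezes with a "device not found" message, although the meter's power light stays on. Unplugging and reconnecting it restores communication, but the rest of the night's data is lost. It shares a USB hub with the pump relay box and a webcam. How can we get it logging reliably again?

The likeliest cause is Windows cutting power to the USB connection, since an upgrade can reset power settings. The meter's light only shows that it has power, so it can stay on after communication drops.

Before tonight's run, plug the meter directly into the laptop, run on mains power and change these settings:

- In Device Manager, open each USB hub entry and the meter's entry. Wherever there is a Power Management tab, untick "Allow the computer to turn off this device to save power".
- Disable USB selective suspend in the advanced power plan settings, if it is listed.
- Set sleep and hibernation to Never and closing the lid to Do nothing, and pause updates during experiments.

Then record overnight in plain water with the pumps cycling. If it still drops out, check these in order:

- The upgrade may have replaced the driver. Reinstall the current Windows 11 USB driver and logging software, backing up your calibrations first, and check that the correct COM port is selected if the software uses one.
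- Pump switching may be causing electrical interference, especially if the last readings coincide with a flush starting or stopping. Put the pumps on a separate outlet and route their leads away from a short, shielded USB cable.
- The webcam or cable may be disrupting the connection. Run a night with the webcam unplugged and a new cable. If you need a hub, use one with its own power supply.

The quickest clue may already be on the laptop. Compare the last timestamps in your failed files with your pump schedule and the System log in Event Viewer, looking for sleep, standby or device events.

Until it passes two full nights, use another computer for real experiments, and keep the flush pumps on an independent timer so a freeze cannot leave animals in sealed chambers. If it also fails there, send us the serial number and logs, as the meter may need repair.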